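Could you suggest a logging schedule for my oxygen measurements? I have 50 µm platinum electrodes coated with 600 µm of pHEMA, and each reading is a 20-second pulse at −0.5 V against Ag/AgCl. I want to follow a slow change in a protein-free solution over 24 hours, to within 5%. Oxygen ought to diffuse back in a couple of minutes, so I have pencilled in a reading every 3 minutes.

Cut the schedule to one reading an hour. Under thick pHEMA, repeated pulsing can itself enlarge the current, which looks like rising oxygen, and allowing time for replenishment does not ensure stability. At roughly 0.1% per pulse, your 480 pulses could add about half to the signal. The coating needs nearly 40 minutes to register 90% of a change, so you will lose little detail.

If you need more points, keep the interval at or above kT/E, where k is percentage drift per pulse, T is duration and E is tolerable percentage drift. For you, that is 0.1 × 1,440 / 5, or about 30 minutes.

That k rests on little evidence, so check it. Run at least three sensors hourly and three at your preferred interval for a day in protein-free buffer, holding oxygen and temperature constant. Average each pulse's last 5 seconds, regress magnitude against time, and calculate k = 100 × slope × interval / initial magnitude.

If drift is excessive, pulse less often. Heavily pulsed sensors diverge, so a shared correction works poorly.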